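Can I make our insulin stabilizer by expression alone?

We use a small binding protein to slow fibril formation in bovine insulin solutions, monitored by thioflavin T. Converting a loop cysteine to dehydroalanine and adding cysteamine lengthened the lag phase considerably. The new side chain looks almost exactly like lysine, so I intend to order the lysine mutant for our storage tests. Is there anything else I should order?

Keep the cysteine construct and its reagents in stock, because lysine may lose the improvement. Thiol addition to dehydroalanine gives both D and L residues and might rearrange the loop, whereas translation gives only L. Either difference could matter, though neither is a proven cause and evidence on such failures is thin.

Run one dilution series against insulin containing the parent, the adduct, the lysine mutant and that mutant taken through both reactions. The last checks whether treatment alone helps. Use the adduct for storage tests unless the mutant matches its dose response and mechanism.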